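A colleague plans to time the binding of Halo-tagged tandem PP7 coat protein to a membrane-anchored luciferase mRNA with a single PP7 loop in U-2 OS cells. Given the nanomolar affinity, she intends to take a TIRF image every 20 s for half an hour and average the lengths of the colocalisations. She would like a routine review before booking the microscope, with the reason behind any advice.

Her frames would miss most visits, which average about 3.6 s. She should label sparsely, stream 100 ms exposures and analyse on-times, confirming that the RNA stays visible while also varying laser power and testing a weaker loop.

The reason is well supported: signal loss here is mainly dissociation, since dwell barely responds to power and shortens on a weaker loop. Tracking dropouts could still truncate some visits. Why the protein leaves so quickly is unknown.

She should adopt fast imaging and score recruitment separately, as at least one 8 s colocalisation per mRNA, against a no-loop control.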